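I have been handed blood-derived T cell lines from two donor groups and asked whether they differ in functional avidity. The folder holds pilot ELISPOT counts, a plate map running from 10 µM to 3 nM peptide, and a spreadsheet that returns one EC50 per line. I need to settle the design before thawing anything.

A mixed line's EC50 describes the bulk of its responders, while rare, very sensitive clones show up as spots lingering at tiny doses. Stopping at 3 nM and fitting one sigmoid could hide them from me.

I will therefore dilute to about 10 pM. My main comparison, fixed beforehand, will rank lines by the lowest concentration at which raw counts still reach double the no-peptide count. More responders or quieter backgrounds could also lower that number, so I will compare blanks and check that the tails remain when plotted as percentages of each line's peak.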